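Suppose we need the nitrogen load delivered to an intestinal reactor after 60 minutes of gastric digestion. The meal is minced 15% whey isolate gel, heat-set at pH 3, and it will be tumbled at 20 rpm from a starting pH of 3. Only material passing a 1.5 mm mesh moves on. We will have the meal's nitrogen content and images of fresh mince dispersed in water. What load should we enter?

The load equals meal nitrogen, M, times the fraction passing, P. Images estimate P from diluted, undigested fragments, but the mesh receives digesta. For this gel, about a fifth of the nitrogen stays behind at 30–90 minutes despite fine-looking images, possibly because fragments clump. An image-based P therefore inflates the load.

So sieve duplicate digests at 60 minutes and earlier, with identical small rinses. With filtrate nitrogen F and an enzyme and fluid blank B, P = (F − B)/M, and the load is F − B. Compare P with the images. Where they differ, enter the sieved load and state the digestion method.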